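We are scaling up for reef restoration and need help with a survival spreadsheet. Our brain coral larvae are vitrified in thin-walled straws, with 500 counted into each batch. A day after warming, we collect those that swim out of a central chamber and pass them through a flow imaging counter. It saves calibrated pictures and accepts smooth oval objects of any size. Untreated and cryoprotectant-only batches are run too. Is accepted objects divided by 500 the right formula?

The words "of any size" matter most here. A coral larva can apparently crack during vitrification or warming and leave several smooth, oval swimmers. Each could exit your chamber and be accepted as a survivor. Support for this comes from little data, so use your saved pictures to see whether it happens in straws.

Confirm on video that the collected bodies swim directionally and have normal outlines. Export their fitted ellipse axes and add a volume column, (4/3)π × (major/2)² × (minor/2). Compare each batch's histogram with same-age untreated larvae, using the cryoprotectant-only run to gauge shrinkage. A pronounced shift toward small volumes suggests fragments, whether or not the count passes 500.

Keep your formula, but put the treated-to-control median volume ratio next to it. For shifted batches, head the column "swimmer yield" and treat it as the maximum possible whole-larva survival. You can also multiply that yield by mean swimmer volume over mean control volume to estimate swimming tissue recovered, although this extra measure has not been validated.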